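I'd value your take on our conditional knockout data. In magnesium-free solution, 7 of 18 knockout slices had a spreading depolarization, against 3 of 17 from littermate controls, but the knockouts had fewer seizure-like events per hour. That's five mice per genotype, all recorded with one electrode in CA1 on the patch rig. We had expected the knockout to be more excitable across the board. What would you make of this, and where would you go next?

I wouldn't conclude yet that the genotypes differ in spreading depolarization (SD). The comparison is 39% against 18%, which gives a Fisher's p of about 0.26 even before allowing for slices sharing an animal. But fewer seizure-like events needn't mean lower excitability. Each SD silences the tissue for minutes, so a more susceptible knockout could simply have less time available to seize.

You can check that in your existing recordings. Recalculate event rate using only the time from the first discharge to the first SD, and compare slices without SD separately. SD often comes first, so the latter may be more informative. If the deficit disappears, suppression after SD is the likely explanation. If it persists, look at event duration and total time seizing, since fewer events may be longer ones. Also compare latency to the first event of either kind. Score blind, and use per-mouse summaries or a mixed model.

Confirm that both genotypes had the same chamber and flow. Submerged mouse slices develop SD much more readily with flow above and below, and your control rate would be ordinary for flow over the top only.

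Next I'd measure SD threshold directly in normal ACSF, using focal KCl puffs of increasing duration, or latency to SD in raised bath potassium. That gives a graded result per slice, whereas confirming your incidence difference would take roughly 70 to 80 slices per genotype before clustering. Start with six to eight mice per group, refining that from pilot variance. Record DC-coupled, and add a second electrode in CA3, because SD in zero magnesium usually starts there and often fails to reach CA1. Transmittance imaging with your rig's camera and a 4x objective will show origin and speed.

A lower threshold with unchanged seizure activity before SD would suggest a selective susceptibility, making potassium and glutamate clearance worth examining. If the threshold is normal and seizure burden really is lower, take seriously that the knockout is less excitable in this model. I'd then run input-output curves and NMDA/AMPA ratios, and try 4-AP, since zero magnesium depends heavily on NMDA receptors.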